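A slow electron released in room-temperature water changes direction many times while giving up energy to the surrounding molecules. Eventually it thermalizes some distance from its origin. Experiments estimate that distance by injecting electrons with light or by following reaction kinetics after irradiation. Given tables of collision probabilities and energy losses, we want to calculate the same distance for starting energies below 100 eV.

Begin with how direction is lost. An elastic collision through angle θ preserves, on average, a fraction ⟨cos θ⟩ of the forward motion. Directional memory therefore decays over a length 1/(nσ_mt), where n = 33.4 nm⁻³ and σ_mt = σ_el(1 − ⟨cos θ⟩) is the momentum-transfer cross section.

Energy losses set the total path length S. For a long random walk dominated by elastic deflection, with roughly constant cross sections,

⟨r²⟩ ≈ 2S/(nσ_mt).

Thus a tenfold shortfall in σ_mt roughly triples the distance. Amorphous-ice elastic values, although correctly used with isotropic deflection, are too small for the liquid, especially below 20 eV. The shortfall varies with energy, so a constant factor cannot cancel it. Both factors in σ_mt should come from the liquid, which leads to these steps.

1. Take elastic mean free paths derived from liquid-microjet photoelectron measurements and ab initio calculations, and compute σ_el = 1/(nλ_el).
2. Using their matching angular data, integrate (dσ/dΩ)sin θ from zero to θ and normalize to obtain F(θ). Solve F(θ) = u for a uniform random u, and draw the azimuth uniformly.
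3. Verify that you recover the liquid σ_mt, roughly 3–10 times below σ_el. Without angular data, use that σ_mt isotropically.
4. Retain ice vibrational losses. Below the tables, let elastic values keep rising and vibrational values peak near 1 eV before falling, and vary both extrapolations.
5. Because a wrong model can match one regime, test three: photoinjection below 2.5 eV, the radiolysis root-mean-square separation of 7–8 nm at 8–14 eV and with the full secondary spectrum, and approximate continuous-slowing-down ranges above a few hundred eV.
6. If distances remain long at 5–15 eV, try ending tracks by transient anion capture, and report both versions.

The scaling is general, but support for this choice of data is mixed across laboratories, so run step 5 in your own code. Classical trajectories also become doubtful below 0.1–0.2 eV.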